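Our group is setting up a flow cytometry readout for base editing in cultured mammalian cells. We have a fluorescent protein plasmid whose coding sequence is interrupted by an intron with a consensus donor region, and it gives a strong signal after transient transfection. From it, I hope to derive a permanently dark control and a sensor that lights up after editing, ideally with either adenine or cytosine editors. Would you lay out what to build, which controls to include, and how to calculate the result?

Build every dark construct with two hits. It is tempting to change just one of the first two intron bases, since that cripples natural genes. In your reporter, expect either change to leave a large positive population, possibly close to the parent's. Strong flanks probably sustain U1 pairing, and numerous plasmid copies let inefficient splicing clear the gate.

1. Check three elements against consensus: the final exon base, the two donor bases, and intron positions three through six.

2. Classify each design. One donor substitution with intact flanks should be on. Two donor substitutions, or one plus an altered flank, should be off. Altering both flanks can silence even a normal donor.

3. Make the dark control by replacing both donor bases.

4. Make sensors in which one edit converts two hits into one tolerated hit. The product need not be canonical. A suitable double donor mutant can serve both editors, with each repairing a different position.

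5. Clone several sensors and all their intended products. Transfect them into your cells without editor, with a transfection marker and with the parent alongside. Retain only pairs whose off state sits at background and whose on state is strong.

6. Run the chosen sensor with guide and nickase or nuclease alone, and confirm that no signal appears.

7. Add the editor and calculate signal as percent positive with editor divided by percent positive for the matching cloned on state. Gate identically, and report intensity because the percentage can saturate.

8. Sequence the edited reporters. Clone and test any bystander products, since changes in the adjacent exon can abolish fluorescence.

These expectations rest on one overexpressed intron in two cell lines, scored three days after transfection, so let step 5 decide. A positive cell does not prove normal brightness, splicing efficiency or junction choice, which need intensity and RNA measurements. Weak donors, endogenous genes and clinical variants require their own testing.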